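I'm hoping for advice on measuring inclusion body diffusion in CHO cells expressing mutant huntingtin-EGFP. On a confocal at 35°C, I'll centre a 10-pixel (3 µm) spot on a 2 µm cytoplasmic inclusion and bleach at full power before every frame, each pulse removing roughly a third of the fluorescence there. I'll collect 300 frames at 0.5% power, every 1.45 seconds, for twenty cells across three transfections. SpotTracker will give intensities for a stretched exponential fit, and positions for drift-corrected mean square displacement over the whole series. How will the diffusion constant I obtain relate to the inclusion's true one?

I'll start with how long the inclusion stays visible. The 3 µm spot covers all of it, and each pulse leaves two thirds of its fluorescence. That leaves about 13% after five pulses, 2% after ten and 0.03% after twenty. Even a very bright inclusion should therefore fade into the background within roughly 15 to 30 seconds, whereas the series lasts 435 seconds.

Could anything keep it trackable? Exchange with soluble huntingtin would have to replace a substantial amount between pulses, but inclusions generally exchange slowly, and the same bleaching drains the soluble pool. The inclusion could move out of the spot, but that means travelling a couple of micrometres in the first several seconds, which is unlikely for such a large body in crowded cytoplasm.

That makes tracking error the dominant problem. Modest, constant localisation error just adds an offset to the mean square displacement. Here the error grows rapidly until there is no object to locate, and SpotTracker can still return a path through noise or neighbouring fluorescence. Over 90% of the positions could be of that kind, and drift correction cannot repair them. The intensity fit may look excellent, but its time constant, roughly 3.6 seconds, will mostly reflect the imposed bleaching.

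I therefore expect the whole-series diffusion constant to bear little relation to the true one. It will most likely be too high, with a value set by noise and the tracker's displacement constraints, although tight constraints could instead produce a false plateau resembling confinement. I would first record each inclusion for 300 frames at 0.5% power without bleaching, fit the short-lag mean square displacement with an offset for localisation error, and run the bleach series afterwards. Applying the original protocol to fixed cells would show how much apparent diffusion the fading alone creates.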